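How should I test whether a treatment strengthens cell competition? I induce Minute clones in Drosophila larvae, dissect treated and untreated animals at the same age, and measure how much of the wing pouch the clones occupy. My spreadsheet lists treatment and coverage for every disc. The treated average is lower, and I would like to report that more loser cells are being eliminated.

A quick conclusion could mistake an excess of males for stronger competition. Minute cells cover substantially less of the pouch in males, with no detectable sex difference in border apoptosis. The gap is absent in neutral clones and survives switching to autosomal FLP. Repeat with sexed larvae, comparing coverage within one sex and heat-shock batch. Because the evidence comes from one laboratory, check the gap in control siblings. Separately measure the apoptotic fraction of losers within 8 µm of winners. If coverage falls while border death stays unchanged, suspect altered growth.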